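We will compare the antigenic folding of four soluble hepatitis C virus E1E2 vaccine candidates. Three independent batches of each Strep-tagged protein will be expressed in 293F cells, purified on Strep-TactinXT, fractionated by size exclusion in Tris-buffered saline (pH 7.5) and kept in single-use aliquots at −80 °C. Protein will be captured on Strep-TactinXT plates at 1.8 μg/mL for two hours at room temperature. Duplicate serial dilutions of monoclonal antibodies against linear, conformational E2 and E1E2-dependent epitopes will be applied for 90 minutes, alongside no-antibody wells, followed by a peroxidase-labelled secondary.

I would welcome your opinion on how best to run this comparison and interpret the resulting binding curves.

My first question is whether equal coating concentrations will put equal amounts of each candidate on the plate. Biotin from the affinity elution could compete for capture, but size exclusion removes it. Tag accessibility and oligomeric state could still alter loading, and a twofold loading difference could look like a twofold difference in folded protein. The linear-epitope antibodies provide the check, as long as their epitopes are shared and similarly exposed, so I would look for agreement between them.

I also wonder whether freezing could separate or aggregate the subunits. Tris shifts in pH on cooling, and solutes concentrate as ice forms. To change the ranking, though, a single thaw would have to damage a substantial fraction of one candidate while sparing the others. That is unlikely for soluble, glycosylated, disulfide-bonded proteins stored identically in single-use aliquots, so I would keep the storage plan.

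I would therefore run the comparison as designed, pooling corresponding size-exclusion peaks and putting all four candidates on the same plate for each antibody, with a common development time. After subtracting the no-antibody background, I would fit each batch's curves for both half-maximal concentration and plateau, and compare plateaus relative to the linear-epitope signal. A lower plateau with an unchanged midpoint suggests that fewer molecules display the epitope, while a rightward shift suggests an altered or less accessible epitope. These midpoints are apparent affinities, since IgG can bind bivalently. Strong conformational E2 binding with weak E1E2-dependent binding indicates folded E2 without a properly assembled heterodimer, whereas loss of both with preserved linear binding indicates broader misfolding. The best-folded candidate is the one that retains both classes of conformational binding across its three batches.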